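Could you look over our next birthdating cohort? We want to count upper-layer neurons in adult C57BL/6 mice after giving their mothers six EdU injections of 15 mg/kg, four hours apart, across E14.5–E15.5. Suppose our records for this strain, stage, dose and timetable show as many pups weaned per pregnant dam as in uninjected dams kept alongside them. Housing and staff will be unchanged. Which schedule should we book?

Whether pups survive repeated maternal EdU can differ sharply between labeling days. In ICR mice, four-hourly injections at E10.5–E11.5 let more than half mature, while frequent injections at E11.5–E12.5, probably equally spaced, leave almost all stillborn or abandoned. Adult studies of that later day should start with four 15 mg/kg injections six hours apart.

You, however, would not be borrowing a schedule from another day. Weaning that matches concurrent controls shows survival under your own conditions, and close pulses help avoid missed cells. Keep your six injections, four hours apart.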